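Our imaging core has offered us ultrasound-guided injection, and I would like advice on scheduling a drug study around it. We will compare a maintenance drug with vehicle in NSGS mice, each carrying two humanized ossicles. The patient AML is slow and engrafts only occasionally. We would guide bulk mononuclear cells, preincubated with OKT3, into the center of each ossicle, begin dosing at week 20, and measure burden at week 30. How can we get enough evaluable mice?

Most people would begin by perfecting needle placement so that every cell reaches the niche. However, accurate placement does nothing about the patient's T cells. Inside an ossicle they can escape an OKT3 pretreatment that would control them in the bloodstream. With a slow leukemia, graft-versus-host disease could claim mice from both arms before or during dosing. Use the tail vein instead, because it populates ossicles comparably and requires no irradiation.

Start once the ossicles have matured for 4–8 weeks. Mix the cells with OKT3 at 1 µg per million, wait 15–30 minutes, and deliver 0.4–1.0 million per mouse intravenously with the antibody still present. Add a group lacking ossicles to gauge dependence on the niche.

Weigh and examine the animals regularly, and run a monthly blood panel of human CD45, CD3, CD33, CD34 and CD14. Keep two scores. Leukemic engraftment means at least 1% human CD45-positive cells with CD33, CD34 or CD14. T-cell expansion means at least 1% with CD3 and requires more frequent welfare checks. Do not exclude mice from randomization for negative blood, as a small graft may be confined to the ossicles.

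Collect tissues at about 30 weeks, or at an earlier humane endpoint, and measure each ossicle and the mouse marrow individually. Sort blasts to confirm the patient's mutations, and compare variant allele frequencies in replicate vehicle mice with the starting material.

If guided injection proves necessary, first purify blasts or physically deplete T cells. Raising OKT3 to about 6 µg per million cells has precedent in bone, but would need its own ossicle pilot.

The supporting evidence is small, and other groups' results do not all agree. Before committing the full cohort, test T-cell control and engraftment with this very sample. It may fail by any route, and an aggressive substitute could conceal T-cell trouble.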